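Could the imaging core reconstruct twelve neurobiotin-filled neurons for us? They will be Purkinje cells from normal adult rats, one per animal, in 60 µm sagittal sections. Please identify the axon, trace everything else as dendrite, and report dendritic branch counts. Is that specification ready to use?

Confusion between overlapping filled trees is the common concern, but one fill per animal takes care of that. Your specification does name most of the cell by elimination, which goes wrong whenever the item being excluded occurs more often than assumed. The unrecognised extras then swell the remainder. In vasopressin magnocellular neurons, for example, several axon-like processes can leave the soma and proximal dendrites, and stopping at one inflates the dendritic count. Those cells need every process classified by its whole course.

That error requires a second axon to be available for mislabelling. A normal adult Purkinje cell has a well-established single axon, which enters the granular layer, while its dendritic tree rises into the molecular layer. Its recurrent collaterals branch from that same axon and are excluded along with it. We can therefore accept the specification as written, and will mark the axon, trace the rest as dendrite and send you the counts.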